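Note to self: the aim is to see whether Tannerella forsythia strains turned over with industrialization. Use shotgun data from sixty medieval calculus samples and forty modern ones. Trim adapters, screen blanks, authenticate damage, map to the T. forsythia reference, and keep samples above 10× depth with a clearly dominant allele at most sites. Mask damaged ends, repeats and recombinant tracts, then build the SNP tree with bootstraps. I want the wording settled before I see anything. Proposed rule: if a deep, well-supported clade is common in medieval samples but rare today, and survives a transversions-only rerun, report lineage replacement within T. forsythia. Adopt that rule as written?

Damage changes a few percent of ancient bases, mostly as transitions near read ends. Masking, tenfold depth and a transversions-only rerun should leave too little of it to build a deep clade. Blanks address laboratory contamination, and the masks deal with repeats and much of the recombination.

But how large is the difference between strains compared with what the mapper will accept? Strains of one species typically differ by a percent or two. A fifty-base ancient read can map with several mismatches, so conserved regions of a related species will also be recruited. The mouth contains other Tannerella species, and with only one reference on offer their reads have nowhere else to go.

Would the depth threshold exclude them? Not necessarily, because fiftyfold coverage over a fifth of the genome averages tenfold. The dominant-allele filter removes balanced mixtures, but a sample in which a relative outnumbers T. forsythia twenty to one could look clean. Its DNA would carry authentic damage, and its differences would include real transversions. Several such samples would form exactly the deep, strongly supported clade the rule rewards.

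That is a risk rather than a prediction, since true T. forsythia is often plentiful in calculus. Still, nothing in the rule distinguishes replacement within the species from a shift between species, and short medieval fragments may cross-map more readily than longer modern reads.

I would adopt the rule only with one added condition, fixed now: the clade must be shown to belong to T. forsythia. Map all retained samples competitively against it and the other available oral Tannerella genomes, requiring even coverage over most of its core genome and damage-corrected identity above about 95 percent. The breadth requirement guards against relatives that have no reference.

If the clade passes and persists in the rebuilt tree, report lineage replacement within T. forsythia. If it prefers a relative or covers only conserved islands, report a possible change in Tannerella species composition, and judge strain turnover from the samples that pass.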